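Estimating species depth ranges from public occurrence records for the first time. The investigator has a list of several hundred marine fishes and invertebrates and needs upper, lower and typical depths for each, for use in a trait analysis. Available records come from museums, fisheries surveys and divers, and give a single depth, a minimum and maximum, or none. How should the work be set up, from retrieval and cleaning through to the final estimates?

I'd use the median as typical depth and the 5th and 95th percentiles as upper and lower limits, calculated from independent sampling events. Raw extremes widen with sample size and are often errors, so keep them only for reference.

Match the list to accepted WoRMS names, then download from OBIS and GBIF with robis and rgbif, covering each species' whole range. Save the raw files and citations, and retain dataset, method, date, life stage and all depth fields. Try the workflow on ten familiar species first.

Remove absences, fossils, strandings and copies shared between portals, and separate larvae from adults. Set aside records without depth, and inspect zeros, which often mean missing. Flag depths exceeding the deepest GEBCO value within the positional uncertainty, where given, by more than about 20 m or 10%, whichever is larger. Review flags by dataset, since feet, fathoms and sign errors come in batches.

Avoid deleting everything deeper than its seabed pixel, since small errors can put valid bottom samples there. In shelf data that can cost about half the records with depths. This doesn't hold everywhere, so count the flags for your ten trial species and compare estimates with and without them. Separately, exclude and report gross mismatches, such as records deeper than 500 m located on the shallow side of that contour.

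Use single depths as given, and take the midpoint of intervals no wider than about 50 m or 20% of that midpoint, whichever is larger. Keep wider intervals for a sensitivity run. For strictly bottom-living species with precise positions, seabed depth can fill gaps if you label it as inferred.

The largest bias is where people sampled, because divers mostly stop by 30 to 40 m and trawl surveys cover fixed depths. Keep one record per species and event, compare estimates by source, and repeat them without the largest dataset. Where surveys include empty hauls, modelling presence against depth with a binomial GAM gives a better estimate of preferred depth.

As working thresholds, report all three values with 30 or more events, only the median with 10 to 29, and published ranges below that, labelled accordingly. Give sample sizes and bootstrap intervals, and compare with FishBase and SeaLifeBase, tracing large disagreements to the records. Finally, rerun the trait analysis on well-sampled species alone to see whether the conclusions hold.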